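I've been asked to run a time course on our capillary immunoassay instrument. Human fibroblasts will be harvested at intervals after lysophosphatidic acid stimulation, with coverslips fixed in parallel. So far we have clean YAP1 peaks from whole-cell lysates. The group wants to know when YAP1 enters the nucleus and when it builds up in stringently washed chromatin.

I must crosslink the chromatin samples before lysis, because no detector can recover YAP1 that has washed away. Rinsed cells get 1 mM DSP in PBS for 30 minutes, which limits my time resolution. I'll quench with Tris, strip background using 6 M guanidine buffer, wash the pellet well, and release YAP1 with DTT and heat.

For nuclear entry, plain fractionation should do, unless stained nuclei give mostly soluble signal. Since outcomes vary between labs, my pilot will check DSP-free samples, actin removal, instrument compatibility and agreement with the coverslips.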